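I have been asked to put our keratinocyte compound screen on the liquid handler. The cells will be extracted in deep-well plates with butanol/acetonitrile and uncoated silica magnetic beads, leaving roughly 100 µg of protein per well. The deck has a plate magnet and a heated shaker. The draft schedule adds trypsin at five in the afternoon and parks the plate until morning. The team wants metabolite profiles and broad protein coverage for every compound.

The parked plate is what I need to change. A robot makes the same aggregates on silica as a person does, and regular trypsin at ambient temperature is likely to miss a fifth or more of the proteins I could identify with heat-stable rapid trypsin at 60 °C. Perhaps heat opens the aggregates, though that is only a guess.

I will program 420 µL of chilled n-butanol:acetonitrile, 3:1, followed by 80 µL of water carrying 1 mg of beads, which makes 10:1 over protein. I will choose 400 nm beads for the sake of the metabolites. The plate comes off for five minutes of cold sonication and five on ice, then returns to the magnet for extract transfer.

Next, each well gets 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Enzyme cost matters across whole plates, so I will add 4 µg of rapid trypsin, or 1:25, seal, and shake at 1,000 rpm for 60 minutes at 60 °C. Using 10 µg for 40 minutes might buy slightly more depth. I must order the heat-stable enzyme, since I cannot count on our usual stock at that temperature. Finally, the robot draws off the supernatant and adds 50 µL of 2.5% trifluoroacetic acid, ready for desalting.

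Our dashboard grades digests by missed cleavages, and I must demote that measure. It sees nothing of the protein still stuck in the well, so it could award the overnight plate top marks for the shortest protein list.

This approach rests on little evidence, and I cannot assume the gain carries over to our deck. I will first give each schedule four equally loaded wells and decide on protein and peptide counts, sequence coverage and well-to-well reproducibility.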